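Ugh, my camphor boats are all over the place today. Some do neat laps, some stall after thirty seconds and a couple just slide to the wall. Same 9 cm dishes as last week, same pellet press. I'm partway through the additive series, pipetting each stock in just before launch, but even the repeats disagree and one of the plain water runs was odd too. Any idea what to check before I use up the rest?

My best bet is surfactant contamination of the water surface, especially as a plain water run misbehaved too. Traces of additive, detergent or finger grease lower the surface tension enough to stall a boat, and they travel on dishes, tweezers and reused boats.

Pause the series and run three plain water controls in unused or thoroughly cleaned dishes, rinsed with ethanol and then plenty of fresh pure water. Use clean tweezers and fresh boats. First drop a few camphor crumbs on the water: they should dance vigorously. If they don't, try another water source, avoiding the wash bottle.

If the controls agree, suspect the dosing next. Stock added just before launch leaves uneven concentrations and currents, which could carry boats to the wall. Premix each solution in a separate vessel, pour the same volume and wait a fixed two minutes. Work from low to high concentration, with fresh liquid every run because camphor builds up too.

If the crumbs dance but boats still misbehave, check for chipped, waterlogged or off-centre pellets, ideally against a boat from last week. Level the dishes, launch centrally away from the meniscus, and block draughts without a lid, which traps camphor vapour.

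Once three controls agree, carry on with a water run between sets, and repeat today's earlier points.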